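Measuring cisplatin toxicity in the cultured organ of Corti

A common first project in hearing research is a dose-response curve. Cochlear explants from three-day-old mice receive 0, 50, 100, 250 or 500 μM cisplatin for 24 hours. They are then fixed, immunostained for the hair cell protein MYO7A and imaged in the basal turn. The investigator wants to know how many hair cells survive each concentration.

Survival must be scored from structure. At 500 μM, nearly all hair cells can remain while their MYO7A becomes barely detectable, probably because cisplatin inhibits protein synthesis. A marker count would record preservation as destruction.

Add phalloidin, a nuclear dye and a cleaved caspase-3 antibody, and collect confocal stacks from the bundles through the supporting cell nuclei. Count a hair cell wherever a bundle or cuticular plate overlies an intact nucleus, however faint its MYO7A. Empty positions are missing cells, and fragmented nuclei or caspase labeling identify dying ones. Consult side views, since apoptotic supporting cells can lie beneath intact hair cells. Report cells per 100 μm, with MYO7A intensity as a separate measurement.

Expect true loss to rise until about 250 μM and almost disappear at 500 μM. For confirmation, give parallel explants 24 drug-free hours, which should restore most staining without changing high-dose structural counts.

This behavior is known from limited, short-term work in neonatal mouse tissue. It establishes neither lasting survival nor any clinical benefit of high doses.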